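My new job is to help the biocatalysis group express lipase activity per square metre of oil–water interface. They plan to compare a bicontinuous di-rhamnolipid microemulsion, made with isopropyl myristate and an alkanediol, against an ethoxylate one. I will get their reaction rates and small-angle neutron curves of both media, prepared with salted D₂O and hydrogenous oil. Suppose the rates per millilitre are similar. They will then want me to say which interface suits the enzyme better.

Everything hangs on my denominator. For di-rhamnolipid, even a good Porod fit gives an area roughly 10–50% above that expected from the domain size, along with unusually low roughness. Dividing by that area could by itself make the enzyme look slower there.

I'll start with Teubner–Strey fits to the peaks for the period d and correlation length ξ. Next I'll fit the background-subtracted tails to Kq⁻⁴exp(−q²t²) and calculate S/V = πφ(1−φ)K/Q, using the invariant Q and the oil fraction φ of oil plus water. Plotting q⁴exp(q²t²)I against q will show whether there are plateaus. A clean one lets me use the ethoxylate area normally.

For the rhamnolipid, I'll see whether S/V exceeds 14φ(1−φ)/d by more than my fit and background uncertainty. I can't just substitute that estimate, since it is rough and might not be the truer figure. Its t, S/V and rate per area all get marked as apparent, or left out if a shoulder covers the tail.

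I'll give the group rates per volume alongside d and ξ, and decline to rank the interfaces on the normalised rates.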